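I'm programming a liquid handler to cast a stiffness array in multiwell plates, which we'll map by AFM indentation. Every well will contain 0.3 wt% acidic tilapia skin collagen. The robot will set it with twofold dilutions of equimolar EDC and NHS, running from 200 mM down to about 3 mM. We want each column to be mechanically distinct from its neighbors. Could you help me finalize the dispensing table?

Change the reagent proportions first, so that every well receives a tenth as much NHS as EDC. Equimolar or half-molar NHS crowds the moduli together and spaces them irregularly. I suspect reaction kinetics play a part in that.

Next, drop the twofold dilutions. At the new ratio, 10 mM EDC fails to give a stable gel, while 150 and 200 mM are about equally stiff. Put your columns between 22 and 100 mM final EDC, with 2.2 to 10 mM NHS, for approximately 150 to 1,500 Pa.

Have the robot mix ice-cold collagen with ice-cold EDC, NHS and NaCl in water, with no neutralization step. Hold the plates at 25 °C overnight and program six 40-minute PBS exchanges.

Those figures are storage moduli and only a guide for your stock, so cast rheometer samples at 22, 50 and 100 mM, three of each. Test at 37 °C after 24 hours for storage exceeding loss modulus. Should the span disappoint, revisit ratio and collagen concentration. Once it suffices, fill the dispensing table by interpolating your curve.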